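Synchronized HSV-1 entry still leaves expression staggered

When HSV-1 is bound to cultured cells in the cold and then warmed to 37°C, cells switch on a virus-encoded reporter over more than three hours, even at a dose that infects nearly all of them. The middle half start over about an hour. Closely spaced bulk samples therefore mix cells with and without detectable expression.

Even synchronizing genome release at the nucleus leaves substantial spread. It tightens onset in a temperature-sensitive mutant, but only to about the wild-type level at the same temperature. The remaining variation may arise inside the nucleus. Alternatively, cells receiving fewer genomes may simply brighten more slowly and be scored late.

To tighten reporter onset, bind virus for one hour at 4°C, then warm rapidly to 39°C and hold it there. Compared with 37°C, this narrows the spread while barely moving the median. Use a multiplicity of infection (MOI) of 20 instead of 5. At 37°C, this higher dose shortens the gap between the first and median onsets, though it barely narrows the middle half. At MOI 20 and 39°C, skip serum starvation, which adds no detectable synchrony. Heat can alter host responses, so include time-matched mock infections at 39°C.

The temperature benefit is established in Vero cells at MOI 20, with a reporter driven by the cytomegalovirus (CMV) promoter, which itself responds to heat. Late viral gene expression shows no clear gain in synchrony. Do not assume the benefit extends to native immediate-early or early genes, other cells, lower doses or bulk time courses.

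For those uses, compare 37°C and 39°C side by side at your dose. Image replicate wells every ten minutes, preferably using a native-promoter reporter. If nearly all infected cells light up within your planned interval between samples at 37°C, stay there. If only 39°C achieves that, switch once single-cell RNA staining confirms that native transcription also starts more uniformly, since brighter fluorescence alone can mimic synchrony. Otherwise, sample further apart or measure single cells. This check measures the spread without identifying its cause.

Keep 37°C when studying host stress or antiviral responses at normal temperature. The usual dose at 37°C also suits late endpoints, samples many hours apart, or studies of cell-to-cell variation itself. When you need tight onset of a CMV-driven reporter in Vero cells, use MOI 20 and 39°C.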